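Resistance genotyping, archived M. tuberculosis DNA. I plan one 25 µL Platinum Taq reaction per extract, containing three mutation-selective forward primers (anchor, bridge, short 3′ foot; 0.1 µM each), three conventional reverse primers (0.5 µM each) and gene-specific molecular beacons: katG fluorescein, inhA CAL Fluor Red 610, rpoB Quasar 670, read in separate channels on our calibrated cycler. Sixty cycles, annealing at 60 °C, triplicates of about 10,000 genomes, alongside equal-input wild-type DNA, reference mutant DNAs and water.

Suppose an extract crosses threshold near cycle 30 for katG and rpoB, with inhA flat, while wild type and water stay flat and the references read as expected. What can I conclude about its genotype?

With three assays in one tube, I first wonder whether one true signal could masquerade as two. Fluorescein and Quasar 670 are far apart spectrally, and leakage large enough to cross threshold should also appear in the intervening red channel or in the reference reactions. Cross-priming would have to generate a product carrying the other gene's beacon target, which primer dimers generally lack. With a calibrated cycler and references reading correctly, I find neither explanation credible.

Could the selective primers be copying wild-type sequence? A short mismatched foot can occasionally prime, and sixty cycles gives it opportunities. But that would produce late signals, and equal-input wild type stays flat throughout. A crossing near cycle 30 is reasonable for thousands of matched templates, given that these primers initiate somewhat inefficiently.

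I also consider whether flat inhA reflects poor archived DNA. Two other targets amplified in the same tube, and the inhA reference worked, so general inhibition or degradation is unlikely to hide a predominant mutation, although a trace subpopulation could escape detection.

I would conclude that the extract contains the targeted katG and rpoB mutations, with the targeted inhA mutation not detected. Assuming these are the usual resistance-conferring alleles, that predicts isoniazid and rifampicin resistance, a multidrug-resistant genotype. I would name the exact substitutions and avoid calling the whole inhA locus wild type, because other variants were not tested. Crossing times close to those of equal-input mutant references would also indicate that both mutations predominate in the sample.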